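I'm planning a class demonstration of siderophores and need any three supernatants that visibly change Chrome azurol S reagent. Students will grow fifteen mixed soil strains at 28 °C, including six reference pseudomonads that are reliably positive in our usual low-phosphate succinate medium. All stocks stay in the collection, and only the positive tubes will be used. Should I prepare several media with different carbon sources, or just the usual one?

Giving assorted organisms the same conditions tends to understate those that prefer something else. Enzymes that digest plant walls do this too, with an acid-loving one looking almost dead in a shared neutral buffer.

It may well happen in your class. A strain that produces plenty on glucose could appear negative on succinate, and low phosphate may weaken some responses. The harm comes when such readings are used to rank or reject strains.

You only need three positives, however, and you have six dependable sources in that medium. An overlooked producer cannot make those tubes any less positive, and nothing is being concluded about it. Prepare just the usual succinate medium, and use any three supernatants that change colour clearly against the medium blank.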